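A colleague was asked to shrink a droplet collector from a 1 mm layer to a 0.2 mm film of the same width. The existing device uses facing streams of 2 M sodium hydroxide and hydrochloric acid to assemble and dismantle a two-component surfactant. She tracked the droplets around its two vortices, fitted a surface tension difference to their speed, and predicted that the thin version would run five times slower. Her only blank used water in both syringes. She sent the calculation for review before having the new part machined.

This forecast could greatly overstate transport in the thin film, because it assigns all the motion to the surfactant. Opposed molar feeds can sustain two vortices without making any, and outward flow from the base does not tell the mechanisms apart.

The distinction controls the scaling. At depth h, width L and viscosity μ, tension-driven speed is about Δγh/(4μL), whereas buoyant speed is about Δρgh³/(48μL). With other terms fixed, a fivefold thinning slows the first fivefold and the second 125-fold. The water blank cannot decide, since it removes chemistry and density contrast together.

She should return to the existing device, retain the acid and base at their usual rates, and leave out each surfactant component in turn. Each run needs a velocity map and an independent record of droplet gathering. If only gathering disappears and speeds stay similar, the surfactant collects the droplets while the feeds carry them, and her fitted tension difference should be dropped.

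Buoyancy would then be plausible but unproven. She should equalise the densities of both feeds and the bath, and look for weaker flow, before adopting the cubic scaling.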